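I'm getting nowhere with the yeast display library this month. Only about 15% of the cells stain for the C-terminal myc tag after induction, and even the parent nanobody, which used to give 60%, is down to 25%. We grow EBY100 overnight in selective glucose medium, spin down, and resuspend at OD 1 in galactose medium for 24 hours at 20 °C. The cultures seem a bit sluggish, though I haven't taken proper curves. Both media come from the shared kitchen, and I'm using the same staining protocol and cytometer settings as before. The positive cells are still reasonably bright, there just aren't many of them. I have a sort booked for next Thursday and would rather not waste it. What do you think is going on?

My best bet is a bad batch of kitchen medium. The parent has dropped too, which points away from the library, and bright positives suggest the staining works. I'd consider these causes, in order:

- The medium is poorly buffered or wrongly made, which would also explain the sluggishness. Make your own with 20 g/L sugar, 6.7 g/L yeast nitrogen base, 5 g/L casamino acids and 100 mM phosphate at pH 6. Filter sterilize, since autoclaving can degrade galactose.
- Cells are losing the plasmid, perhaps because tryptophan got into the medium. Plate equal volumes on YPD and tryptophan dropout agar. Far fewer colonies on the dropout means you should restart from frozen stock.
- The overnight culture is overgrown. Dilute it back, induce at OD 2 to 4, and wash once in galactose medium to remove glucose.
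- The cultures are contaminated. Check under the microscope, and use pen/strep if you see bacteria.

Start freshly thawed parent today and test all four combinations of kitchen and homemade growth and induction media, recording final OD and pH. That should identify any bad bottle within three days.

By Monday, thaw at least tenfold your library's diversity into homemade medium, and induce Tuesday so you can check it Wednesday. If the parent is back near 60%, go ahead. If not, use the slot to enrich myc-positive cells, provided you can still cover the diversity.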